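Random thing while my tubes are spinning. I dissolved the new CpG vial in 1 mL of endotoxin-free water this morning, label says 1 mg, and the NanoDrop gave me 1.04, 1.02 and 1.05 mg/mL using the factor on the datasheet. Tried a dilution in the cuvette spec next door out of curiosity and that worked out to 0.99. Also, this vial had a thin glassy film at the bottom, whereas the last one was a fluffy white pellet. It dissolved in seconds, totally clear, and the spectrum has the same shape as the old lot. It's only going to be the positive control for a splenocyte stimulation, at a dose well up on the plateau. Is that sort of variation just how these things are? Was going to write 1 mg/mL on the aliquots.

Yes, that's normal variation, and 1 mg/mL is the right thing to write. Your NanoDrop readings average about 1.04, and the cuvette result is within 5% of that, which is good agreement for two instruments with a dilution step in between. The amount in the vial is only nominal anyway, and a few percent will make no difference at a dose on the plateau.

The glassy film is ordinary too. Oligos dry as films or fluffy pellets depending on the drying conditions and residual salt and moisture. Quick dissolution, a clear solution, the expected concentration and a matching spectrum are just what you'd hope to see.

Go ahead and split it into sterile, single-experiment aliquots, add the lot number and date, and store them at −20 °C.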